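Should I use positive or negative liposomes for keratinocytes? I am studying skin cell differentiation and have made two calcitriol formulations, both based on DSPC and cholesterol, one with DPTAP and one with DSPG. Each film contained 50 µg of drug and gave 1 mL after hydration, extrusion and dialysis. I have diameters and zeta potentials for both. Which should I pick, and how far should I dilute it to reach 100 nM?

Your stocks contain whatever calcitriol stayed with the vesicles during extrusion and dialysis, and with DSPC and cholesterol that is only around 2% for either charge. The choice that matters is the main phospholipid. Swap DSPC for unsaturated DOPC, provided rigidity is not essential, and you can expect around 60%. Diameter and zeta potential barely respond to this swap, so your readings cannot establish loading.

Estimate micromolar concentration as 2.4 × input in µg × retained fraction / volume in mL. Complete retention would give you 120 µM, suggesting a 1,200-fold dilution. You probably have nearer 2.4 µM, so that dilution would deliver just 2 nM. DOPC should give about 70 µM.

These estimates have not been widely confirmed. On your next preparation, keep samples from before extrusion and after dialysis, and quantify calcitriol and lipid by reversed-phase HPLC. Compare their volume-corrected recoveries to see whether you lost drug alone or whole vesicles. Set the dilution from the final assay, and give control keratinocytes either free drug or lipid-matched empty vesicles.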